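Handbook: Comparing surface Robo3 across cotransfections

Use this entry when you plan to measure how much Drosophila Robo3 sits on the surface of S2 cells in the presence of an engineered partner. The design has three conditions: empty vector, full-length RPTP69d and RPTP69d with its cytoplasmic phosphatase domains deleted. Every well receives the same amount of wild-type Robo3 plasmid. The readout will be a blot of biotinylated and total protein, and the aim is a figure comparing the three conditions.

The deletion in this design lies inside the cell, on RPTP69d, and Robo3 itself is intact. Loss of detectable binding and of the surface response is a concern when Robo3's FNIII domains are replaced with those of Frazzled, in imitation of uncleavable Robo1. Every well here has Robo3 with its own FNIII domains, so the standard protocol applies.

1. Transfect the three conditions in parallel with equal total DNA. Uneven DNA loads can change expression and complicate the comparison.

2. Wash the cells gently in ice-cold PBS. Chilling slows endocytosis, and washing removes medium components that would consume the labeling reagent.

3. Label on ice with a membrane-impermeant, amine-reactive biotin reagent. Leave one extra well unlabeled to reveal any Robo3 that sticks to the beads without biotin.

4. Quench with glycine and wash before lysis. Leftover reagent would otherwise label internal proteins once the cells are opened.

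5. Lyse, clear the extract and save a known share as input. You need total Robo3 because a stronger surface band alone could simply reflect higher expression.

6. Capture the remainder on excess streptavidin beads, wash and elute. Saturated beads would flatten real differences.

7. Blot input and eluate for Robo3 within the linear range of detection. Probe for a cytosolic protein to reveal leaky cells, and confirm that both forms of RPTP69d are expressed.

8. Divide each Robo3 signal by the share of the sample loaded, then divide eluate by input. This gives a surface fraction that can be compared between wells.

9. Repeat with independent transfections, expressing each value relative to that day's empty-vector well to allow for variation in labeling.

Run the three conditions as designed, and read a reproducibly higher ratio as a larger share of Robo3 at the surface.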